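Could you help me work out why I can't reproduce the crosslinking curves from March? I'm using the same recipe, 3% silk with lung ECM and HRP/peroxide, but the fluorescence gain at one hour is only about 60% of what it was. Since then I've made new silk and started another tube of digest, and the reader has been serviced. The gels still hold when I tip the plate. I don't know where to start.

Start with the reader, because servicing can change the signal even at identical settings, and your gels still set. Compare the gain, wavelengths, read height and plate type with a March file. If you read a stable standard such as quinine then, read it again. A similar drop to 60% would explain the difference. Otherwise, check the starting fluorescence, since a proportional drop there also points to the reader.

Next I would suspect the peroxide, which weakens in storage and can limit the final signal. Dilute it from a fresh bottle and make fresh HRP. An earlier, lower plateau suggests too little peroxide, while a slower climb suggests weak enzyme.

Then check the new materials. Measure the silk concentration by dry weight and confirm that the boiling time matched March's. Check that the final mixture is at your usual pH, around 7.4, because an under-neutralised digest dims dityrosine fluorescence. A cloudier digest can also hide signal.

One plate should separate these. Run silk alone and silk with digest, each with current and fresh reagents, in triplicate with blanks lacking peroxide. Include any leftover March digest, and March silk if it has not aged into a gel or turned cloudy. If only the new digest blend reads low, follow each digest alone with HRP and peroxide, reading every few minutes. The reaction can lower a digest's own fluorescence early on, which those blanks would miss, so see whether the new tube dips enough to explain some of the gap.

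If nothing restores the curve, compare stiffness with any March measurements, since even weak gels pass a tip test. If it matches, set a new fluorescence baseline with quinine on every plate.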